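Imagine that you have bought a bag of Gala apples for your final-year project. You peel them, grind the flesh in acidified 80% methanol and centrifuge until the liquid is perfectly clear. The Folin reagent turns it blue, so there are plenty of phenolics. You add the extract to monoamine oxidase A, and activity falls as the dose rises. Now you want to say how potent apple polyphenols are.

First ask what else is in that tube. A clear liquid can hold dissolved protein, and here you may have a few tenths of a milligram per gram of flesh. Apple's thaumatin-like protein probably survives because disulfide bonds stabilise it and the fruit's water dilutes your methanol. The isolated protein fraction inhibits monoamine oxidase A at low micromolar concentrations, so your calculation could give polyphenols credit for its work.

Put extract from 20–35 mg of flesh on a reducing 15% SDS gel, beside sample buffer alone, and stain with Coomassie. Look for a band near 33 kDa.

Then separate the extract on Superdex 75 without denaturing it. Protein comes off around 0.6 column volumes. Polyphenols lag, so collect well beyond one volume. Check that their pools lack the band, repeat the Folin measurement, and assay crude extract, protein and polyphenols against matched blanks.

This picture rests on one cultivar in vitro, and phenolics bound to the protein might contribute. Your own gel and fractions will tell you what holds for Gala.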